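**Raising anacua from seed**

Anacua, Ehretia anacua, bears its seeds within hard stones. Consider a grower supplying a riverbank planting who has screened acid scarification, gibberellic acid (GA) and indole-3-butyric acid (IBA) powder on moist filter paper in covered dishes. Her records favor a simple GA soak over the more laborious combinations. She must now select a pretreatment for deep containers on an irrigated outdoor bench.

Her records are a guide to doses, but the treatment itself should be selected on the bench. Covered dishes keep chemicals beside the seed, while irrigation carries them off. With stony seed, GA alone can consequently fail outdoors, and a combination that ranked poorly can produce several times as many plants. Scarification may admit the hormone before it is lost, and IBA powder may cause less mold in soil that dries. Neither explanation is established, nor is it known how widely the reversal occurs.

The essential step is to carry the apparent losers forward. Using ordinary mix and irrigation, she should allot about 70 seeds apiece to an untreated control, each single treatment, acid plus GA, and the full combination. Acid, timed for this species, comes first because it degrades hormones. After neutralizing, washing and drying come the GA soak, another drying, and finally the powder.

She should follow emergence for at least two months and compare live seedlings per seed sown with a binomial model. Only then can a component safely be omitted.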